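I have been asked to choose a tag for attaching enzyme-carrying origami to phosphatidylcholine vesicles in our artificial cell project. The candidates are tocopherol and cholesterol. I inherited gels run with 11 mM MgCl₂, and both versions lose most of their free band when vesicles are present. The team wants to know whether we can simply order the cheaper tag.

A free band fades whenever vesicles hold origami back, whatever the attachment. Magnesium can bridge DNA to zwitterionic headgroups, so a weak tag could look as good as a strong one. Salting the incubation would not settle this, because sodium disperses in the wells and the tank supplies magnesium.

I therefore need magnesium out of the origami, vesicles, gel and tank. I will give both constructs and an untagged version five 400 µL washes on 100 kDa filters with 50 mM HEPES, 500 mM NaCl, pH 7.6, and make vesicles in that buffer too. The sodium should preserve folding.

After an hour with 0–500 µM lipid, the samples will go onto ice-cooled 1.5% agarose, cast and run in plain 0.5× TAE, at 65 V for 90 minutes. I will compare tags by 1 − I/I₀, where I/I₀ is the free-band signal relative to the lipid-free lane.

Other groups have had mixed outcomes, and pure phosphatidylcholine needs checking. Before ordering, I want intact structures under the microscope and no untagged shift at 500 µM lipid.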